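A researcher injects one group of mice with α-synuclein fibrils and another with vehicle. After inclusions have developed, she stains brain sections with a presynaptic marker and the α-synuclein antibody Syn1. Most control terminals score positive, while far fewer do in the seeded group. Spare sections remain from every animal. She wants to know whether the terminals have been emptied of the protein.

**1. Most people would first count Syn1-negative terminals as empty. Why might that mislead?**

Syn1 recognizes residues 91–99, bordering the fibril core, so aggregation may conceal its target while the protein stays put. Modest dimming can also carry many terminals under a cutoff. Discarding pSer129-positive terminals does not exclude concealment.

**2. What should she do instead?**

She should stain adjacent series from each mouse, pairing the presynaptic marker with Syn1 in one and a C-terminal antibody, such as Syn9027, in the other. She then segments on the marker, subtracts background, and averages per mouse. For each antibody, she calculates intensity loss as 100 × (1 − seeded mean / control mean) and scores positivity against a fixed cutoff from that antibody's negative control.

**3. How should she interpret the outcome?**

Dimming with both antibodies supports depletion. She should put both intensity estimates first, because the drop in positive terminals can differ severalfold between antibodies. Loss unique to Syn1 may reflect masking, but that explanation is unproven, so she should vary the cutoffs and check that both antibodies label controls similarly.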